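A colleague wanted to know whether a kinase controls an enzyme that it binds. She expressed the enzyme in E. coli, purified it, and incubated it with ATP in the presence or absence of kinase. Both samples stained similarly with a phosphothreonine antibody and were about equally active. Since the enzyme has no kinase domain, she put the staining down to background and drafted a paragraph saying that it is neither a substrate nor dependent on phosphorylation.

On review, neither conclusion follows. Lacking a kinase domain does not protect a protein from the kinases of its expression host. The band she dismissed could be real phosphate that fills the target sites and keeps the enzyme switched on. This possibility rests on little evidence, but she can readily examine it.

She should compare the enzyme as purified, after phosphate removal, and after phosphate has been put back. For removal, she should titrate lambda phosphatase until staining stops decreasing, keeping a parallel tube without phosphatase. After repurifying the enzyme, she should incubate part with kinase and ATP, and part with an inactive kinase mutant and ATP. Each sample needs a ratio of phospho-signal to tag signal and an activity measurement at matched enzyme concentration.

A decline in both readings that active kinase reverses would point to activation by phosphorylation. The reversal matters because damaged enzyme also loses activity. Unchanged activity after confirmed removal would support independence in this assay. A band that never fades would suggest nonspecific binding or inaccessible sites.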